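When a rosette-selected Plasmodium falciparum line has several abundant var transcripts, the one detected only in rosetting parasites is not always the one that mediates rosetting. Antibodies to its PfEMP1 can stain nearly all mature infected cells and leave rosettes intact, while the real adhesin is a variant also transcribed at a low level in the matched non-rosetting line. Choosing by exclusivity and confirming by staining then picks the wrong protein.

This is known from a single culture-adapted line, and in other lines the exclusive transcript does encode an erythrocyte-binding variant. Whether it happens in uncultured isolates, or after selection for other adhesion phenotypes, isn't established, so check function there too.

One possible explanation is that the same cells display both variants, so selection enriches them together. Antibody cross-reactivity is a less likely explanation for the staining, but is not excluded. Either way, staining does not show function. Exclusivity is also weak evidence, because sequencing a small set of clones cannot tell an absent transcript from a rare one.

1. Profile var transcripts in both lines, and keep every abundant, enriched variant. Don't exclude any by head structure, since some rosetting variants lack the classical types.

2. Make each candidate's NTS-DBLα, the usual erythrocyte-binding region, raise IgG against it, and stain live infected cells from both lines. If two antibodies each stain most cells, a workable check is to repeat with antibodies to the adjacent CIDR domains. The same pattern makes cross-reactivity less likely.

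3. Measure each NTS-DBLα's binding to uninfected erythrocytes by flow cytometry, with known binding and non-binding domains as controls. Incubating protein at 100 µg/ml for one hour on ice works, followed by detection with domain-specific IgG.

4. Compare the antibodies side by side for rosette disruption, including irrelevant and non-immune IgG. This separates variants that staining cannot. A titration over 0.1–100 µg/ml for one hour at 37°C works, and blocking antibodies abolish rosettes at 10–100 µg/ml. Don't reject a candidate on failed disruption alone, because in at least one case antibodies against a true binding domain do not block.

If one enriched transcript dominates, confirm its function. If several do, test them all. Where no antibody blocks, or rosetting is too low to test disruption, erythrocyte binding is your main evidence. Keep any variant that binds, and set aside one that fails both functional assays when a rival passes. Assign the adhesin by function, most firmly when binding and disruption agree.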